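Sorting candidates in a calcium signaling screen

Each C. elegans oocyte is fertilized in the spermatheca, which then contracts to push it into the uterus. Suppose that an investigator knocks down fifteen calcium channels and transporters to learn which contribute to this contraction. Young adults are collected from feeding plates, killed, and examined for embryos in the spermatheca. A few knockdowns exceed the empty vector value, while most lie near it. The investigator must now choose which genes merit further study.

High occupancy is grounds for keeping a gene, but exclusion requires watching transit in a motionless animal. A knockdown that appears normal after free crawling may fail most ovulations under restraint. One untested explanation is that body wall contractions assist a weak spermatheca, in which case larger counts would offer little help. Evidence for these hidden defects is limited, and their frequency is unknown.

The apparently normal knockdowns are therefore mounted alive on 5% agarose with 0.05 µm polystyrene beads. An early ovulation, preferably the first, is imaged once per second until exit or for 30 minutes. Entry, dwell and exit are timed, and any embryo that remains inside or slips back into the gonad arm counts as a failure. A failure rate p escapes notice in n animals with probability (1 − p)^n, so five movies are dependable only for severe defects. Any abnormality calls for at least ten.

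Identically mounted controls should nearly always succeed, and they provide the baseline for timings and for Fisher's exact test on failures. Genes normal in both assays are set aside, those abnormal only on film are termed defective under immobilization, and unfilmed genes remain unresolved.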